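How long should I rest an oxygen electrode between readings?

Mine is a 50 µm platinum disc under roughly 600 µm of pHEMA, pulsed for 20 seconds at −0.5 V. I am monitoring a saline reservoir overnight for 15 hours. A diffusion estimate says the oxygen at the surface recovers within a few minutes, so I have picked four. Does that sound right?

Recovery alone will not keep the baseline flat. These coated electrodes can read progressively higher the more often you pulse them, gaining around 0.1% per reading. Your schedule delivers 225 pulses, enough for a false oxygen rise of over 20%.

Work backward from the drift you can accept: minimum interval = 0.1 × run minutes / acceptable percent. For 3% over 900 minutes, wait at least 30 minutes. Hourly is safer still. The coefficient is tentative, so rehearse the full night in air-saturated, protein-free saline at steady temperature, and space readings further apart if necessary.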